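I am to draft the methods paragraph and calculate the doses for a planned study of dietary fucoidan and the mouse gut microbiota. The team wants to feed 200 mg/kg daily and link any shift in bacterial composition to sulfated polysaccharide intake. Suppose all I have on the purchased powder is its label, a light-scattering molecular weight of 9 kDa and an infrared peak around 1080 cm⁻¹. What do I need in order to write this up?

Every dose I calculate assumes the powder is fucoidan. Similar readings come from a product with mannitol as its sole detectable sugar and almost no sulfur, so I need composition first. I'll look for the infrared sulfate band at 1210–1260 cm⁻¹ and reject the lot if it's absent. If it's present, I'll get an HPAEC-PAD sugar profile after acid hydrolysis, including a mannitol standard, and estimate sulfates per sugar from combustion analysis as 2.25 × (%S/%C). I'll write "fucoidan" and release the doses only once fucose proves a major sugar and sulfate substantial.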